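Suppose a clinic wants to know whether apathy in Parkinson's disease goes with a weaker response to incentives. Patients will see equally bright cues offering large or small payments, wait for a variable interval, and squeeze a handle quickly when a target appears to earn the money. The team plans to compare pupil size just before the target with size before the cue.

In adults' fixed-delay Stroop tasks, larger earned rewards steepen dilation although this size measure shows no effect.

**Would unchanged size demonstrate indifference to money?** No. The measure might miss a response here too.

**What should be added?** Fit lines to each patient's average traces from −700 to +300 ms around the target, and compare slopes between payments.

**Should slope replace size?** No. Its advantage has yet to be shown in these patients or with variable waits. The team should report both reward differences and relate each to apathy scores.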